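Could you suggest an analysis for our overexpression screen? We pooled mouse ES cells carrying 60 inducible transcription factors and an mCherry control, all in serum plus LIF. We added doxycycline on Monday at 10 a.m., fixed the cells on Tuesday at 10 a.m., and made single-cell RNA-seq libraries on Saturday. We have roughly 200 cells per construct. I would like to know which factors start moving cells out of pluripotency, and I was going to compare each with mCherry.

Data like these arise when each cell expresses one factor while sharing a dish with all the others, so the sample reflects both expression changes and growth up to collection. When induction lasts three days or more, potent factors can slip out of the analysis because their cells divide slowly and die more often. Your cells were fixed after 24 hours, when strong responses are already visible and little competition has occurred. The wait until Saturday added no growth, so go ahead with your comparison.

Drop the 60 factors' own genes and calculate about 50 principal components. Find each cell's distance, d, from the mCherry centroid, and convert it to (d − mean)/SD using the mCherry cells' distances. Test each factor against mCherry with a Mann–Whitney test, accepting adjusted P < 0.01, and list cell counts alongside.

Repeat this with pluripotency and lineage gene sets, checking separately that pluripotency genes go down. Your hits will be factors that initiate a program within a day, which is what you asked about.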